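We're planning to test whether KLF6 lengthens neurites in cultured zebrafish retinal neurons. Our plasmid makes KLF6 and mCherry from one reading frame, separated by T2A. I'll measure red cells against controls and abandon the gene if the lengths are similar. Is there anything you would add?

Add untagged KLF6, marked with a separate reporter plasmid, alongside your construct and an inert control. In rat cortical neurons your layout weakens KLF6's effect and can make it look inactive. Whether it does so in fish needs checking.

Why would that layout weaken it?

The cause is unknown. It isn't even settled whether cells contain less KLF6 or the protein works less well.

Compare the two versions directly, keeping yours only if it beats the control and matches untagged KLF6 with adequate precision. Don't abandon the gene without testing it untagged.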